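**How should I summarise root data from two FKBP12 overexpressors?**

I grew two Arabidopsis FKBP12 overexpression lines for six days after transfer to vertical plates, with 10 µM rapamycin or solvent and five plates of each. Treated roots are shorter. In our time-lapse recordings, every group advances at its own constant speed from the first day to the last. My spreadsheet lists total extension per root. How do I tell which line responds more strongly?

**Best answer:** Divide each line's mean extension on rapamycin by its own solvent mean, using the totals you already have. The smaller ratio indicates the stronger response. Support it by testing the line-by-treatment interaction on log extension, with plate as a random effect.

Totals understate sensitivity when roots resume normal growth partway through, which wild type can do after a day or two on rapamycin. You would then need daily increments and an early comparison window. Your recordings show constant speeds in all groups, so inhibition was steady and your spreadsheet is sufficient.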